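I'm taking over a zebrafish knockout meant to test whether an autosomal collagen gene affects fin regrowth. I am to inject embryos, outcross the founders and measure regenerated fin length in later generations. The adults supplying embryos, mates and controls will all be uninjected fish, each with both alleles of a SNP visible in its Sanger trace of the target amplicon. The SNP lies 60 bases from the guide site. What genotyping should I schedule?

My first thought is whether a normal trace represents both chromosomes. It needn't when a stock already carries a deletion over the target, as one cricket colony does at period. A carrier should then read as wild type from its one intact copy, and an edit on that copy would later look homozygous. I would want copy number for an animal with a single visible allele and no verified history.

These adults, though, each show two alleles within the very amplicon I'll be using. None was injected, so mosaic editing can't account for the second sequence. Both chromosomes are amplifying, and ordinary sequencing is enough at this site. A dosage assay would add nothing to my choice of breeders.

That leaves the usual work. I'll check the guide and PAM against the traces, inject, and outcross the founders. Then I'll sequence the F1, pick frameshift carriers and intercross them to get mutants and wild-type siblings for the fin measurements. I'm going ahead with routine PCR and Sanger genotyping.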